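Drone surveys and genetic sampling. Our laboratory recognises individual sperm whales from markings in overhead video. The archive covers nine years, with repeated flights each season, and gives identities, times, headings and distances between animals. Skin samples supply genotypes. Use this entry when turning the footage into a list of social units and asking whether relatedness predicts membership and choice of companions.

1. Draft units by linking whales filmed within two hours of each other in at least two years. Ignore genotypes to avoid circular reasoning. These links only accumulate, so even a richly connected unit may contain sets that usually lived apart.

2. Rebuild each unit's network for every well-observed year, because pooling hides change. Use the half-weight index, 2x/(a+b). Here x is days in the same coordinated cluster, within about 40 metres, and a and b are the days each animal was recognised.

3. Apply eigenvector-based modularity to locate subsets. A score above about 0.3 suggests real structure. Flag individuals with absolute eigenvector values below 0.1, whose placement is doubtful. Sparse footage cannot demonstrate cohesion.

4. Chart the subsets' days together and apart across years. This is the decisive step. A sustained progression from separation to nearly unbroken company is a merger, so keep the founding units distinct and record its timing. Combining them can depress within-unit relatedness. If association just varies, keep one unit and mark its modules. There is no validated dividing line, so run the kinship tests on both versions.

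5. Compare relatedness with shared membership by matrix permutation, since pairs are not independent.

6. In units with all adult females genotyped, test relatedness against the "both identified" index: periods in one cluster divided by periods when both whales were identified. Zero denominators carry no information and are missing values. Drop pairs of mothers and their dependent calves, which reflect nursing, but retain the calves' other pairs. Permute using both two-hour and daily periods. Expect little power with about seven or fewer sampled members.

7. Match modules to genetic mother-offspring clusters, because separate matrilines can strengthen the correlation. Rerun between-unit tests without merging pairs, since one pair can produce most of an apparent effect.

Few documented cases support this guidance, and the frequency of mergers and subdivision is unknown. Let your own annual charts show whether they occur here.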